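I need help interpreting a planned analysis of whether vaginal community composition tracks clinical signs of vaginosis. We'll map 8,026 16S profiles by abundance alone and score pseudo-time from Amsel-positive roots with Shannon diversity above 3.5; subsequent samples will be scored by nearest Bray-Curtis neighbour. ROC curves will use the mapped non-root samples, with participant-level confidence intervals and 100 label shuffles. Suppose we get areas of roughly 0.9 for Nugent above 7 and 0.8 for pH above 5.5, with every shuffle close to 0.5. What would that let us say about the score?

My first question is whether the clinical answers could have leaked into the score. The roots are Amsel-positive, and Amsel criteria include pH, so some clinical information sets the starting point. But the map uses abundance alone, and the roots are excluded from the ROC curves. Choosing an anchor can't force thousands of other samples to sort by Nugent score or pH unless composition carries that information. Repeat samples from root participants could flatter the result, but they would have to make up a sizeable share of the positives to explain these areas.

Next I wonder what the shuffles exclude. Values near 0.5 show that the association disappears when labels are scrambled, but they don't exclude confounding if the profiles come from several cohorts. For that to explain an area of 0.9, cohorts would have to differ sharply in both score and prevalence, with little association inside each. I find that unlikely, because Nugent scoring counts bacterial morphotypes and lactobacilli acidify the vagina. Within-cohort curves would confirm it.

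That same biology limits the claim. Lactobacillus fraction or Shannon diversity alone might perform just as well, so I'd compare them before saying that pseudo-time adds anything. Even a tie would leave your question about composition answered.

I'd therefore conclude that the score tracks these markers of vaginosis, strongly for Nugent and moderately well for pH, provided the participant-level intervals are reasonably tight. A sample with Nugent above 7 would rank closer to the vaginosis roots than one without about 90% of the time, and the corresponding figure for pH above 5.5 would be about 80%. I'd state those cutoffs explicitly, since they are stricter than the usual Nugent of 7 or more and pH above 4.5. The result supports a compositional index of vaginosis in the mapped samples. It doesn't establish progression over time, and nearest-neighbour scoring of new samples needs its own held-out evaluation.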